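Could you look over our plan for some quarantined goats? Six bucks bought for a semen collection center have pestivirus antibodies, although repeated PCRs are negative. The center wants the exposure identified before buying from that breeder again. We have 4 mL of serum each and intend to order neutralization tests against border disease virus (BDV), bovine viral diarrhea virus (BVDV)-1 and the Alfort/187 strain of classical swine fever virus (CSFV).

The change that matters most is adding genotype 2 CSFV to your first order. In sheep, a CSFV-related ovine pestivirus induces antibodies that neutralize genotype 2 well but often neutralize genotype 1, your Alfort/187, more poorly than BDV. Your bucks could thus be misfiled as border disease cases.

1. Ask an authorized laboratory to pair Alfort/187 with Diepholz and Catalonia01. Both are genotype 2, but one serum can differ severalfold between them.
2. Complete the set with BVDV-1, BVDV-2, a reference and a local BDV, and the ovine virus if they hold it.
3. Have all titrations run together to endpoint.
4. Record each buck's best titer per species without averaging. Accept a closest match when first place is at least four times second place and the bucks agree.
5. If genotype 2 stands fourfold or more above BDV and BVDV, maintain quarantine and inform the veterinary authority. This suggests a CSFV-related virus without proving swine fever.

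The approach rests on little evidence, and goats may respond differently. Check it by sequencing any viral RNA found in the breeder's aborted or weak kids.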